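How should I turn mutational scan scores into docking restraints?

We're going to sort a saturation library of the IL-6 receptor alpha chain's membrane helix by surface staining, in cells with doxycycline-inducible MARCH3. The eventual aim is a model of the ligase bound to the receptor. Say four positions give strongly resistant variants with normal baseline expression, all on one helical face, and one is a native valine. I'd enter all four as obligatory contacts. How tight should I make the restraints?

First find out whether those side chains are needed at all. With an overexpressed viral ligase, even conservative substitutions can protect a substrate whose entire membrane segment can be replaced without loss of downregulation. That is reason to check your pair before forcing contacts into a model. A shared helical face is only a clue.

1. Replace the complete helix with an equal number of valines, retaining both flanking regions.

2. Extend your library five residues into the extracellular side and three into the cytoplasmic side, so that you can catch a determinant beside the membrane.

3. Make a resistant control by removing the ubiquitin-accepting tail while keeping the anchor.

4. Test wild type, polyvaline, one strong hit and that control individually, with and without 500 ng/ml doxycycline for two days. Measure surface staining by flow cytometry.

5. Score each as 1 − (log P − log B)/(log M − log B). P is geometric mean fluorescence with ligase, M is that without ligase, and B is that of untransduced cells. Zero means no downregulation, and one means a fall to background.

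If polyvaline hardly reaches the surface, it tells you nothing, and you need another scaffold.

If it reaches the surface but resists, verify that a different ligase can still remove it, then put your candidate residues back. One important residue may recover only about a sixth of wild-type downregulation, so follow up modest rescues.

If it stays susceptible, the three hit residues you changed are not required. The helix might still make a loose contact that valines also satisfy, but you have no grounds for making those three obligatory.

Your fourth position is valine in both constructs, so it could be a real contact either way. Polyleucine is the first thing to try there, though it is unproven for this purpose. Hold off on docking until you have the replacement results, and give priority to residues that restore downregulation when added back.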